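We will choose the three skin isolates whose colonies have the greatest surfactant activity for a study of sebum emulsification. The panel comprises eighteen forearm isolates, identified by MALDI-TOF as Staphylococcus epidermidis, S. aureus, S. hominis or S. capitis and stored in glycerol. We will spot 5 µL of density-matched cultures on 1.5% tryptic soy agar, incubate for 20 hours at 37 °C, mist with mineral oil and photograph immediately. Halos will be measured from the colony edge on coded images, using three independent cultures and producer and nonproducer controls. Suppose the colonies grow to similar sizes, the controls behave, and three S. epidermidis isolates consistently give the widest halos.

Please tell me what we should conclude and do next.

A halo records surfactant that left the colony and travelled across the agar, whereas you want to rank the activity of the colonies themselves. The likely agents in staphylococci are phenol-soluble modulins, including delta-toxin. Once secreted, these peptides can spread, but they can also stick to cells, assemble into fibrils or be cut by proteases. Because the peptide mixture differs among species and strains, a colony rich in poorly mobile surfactant could give a narrow halo and still emulsify sebum well on contact.

Several other worries fall away. Similar colony sizes make growth an unlikely explanation, while coded images and independent cultures address reader bias and chance. Lipase cannot generate surface-active fatty acids from the mist, since mineral oil has no ester bonds. Your controls, however, show only that a spreading surfactant is detectable. Retention would be just as reproducible as release, and having all three winners come from one species fits either higher production or a shared, more mobile product. I cannot tell whether retention is large enough to reorder the panel, but picking three from eighteen leaves little margin.

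Conclude that these three isolates show the greatest spreading surfactant activity on this agar, and treat their selection as provisional. Before committing, scrape colonies of all eighteen grown the same way, suspend them at equal biomass in a small volume of buffer, and test twofold dilutions by drop collapse on a mineral-oil-coated surface. Leave the cells in so that retained material is counted, and handle your existing controls identically. If the same three stay active to the greatest dilution, take them forward. If a narrow-halo isolate consistently beats them, it deserves a place in the sebum study.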